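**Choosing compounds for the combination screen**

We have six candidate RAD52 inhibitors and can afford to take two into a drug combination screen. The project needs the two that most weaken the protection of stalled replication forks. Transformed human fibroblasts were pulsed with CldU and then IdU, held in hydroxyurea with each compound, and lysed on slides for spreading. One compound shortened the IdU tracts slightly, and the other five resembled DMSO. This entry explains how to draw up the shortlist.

Do not rank the compounds on these slides. A tract stains at full length as long as one labelled nascent strand survives, and RAD52 inhibition appears to let MRE11 remove just one strand of a reversed fork's arm. Your strongest compound could therefore resemble DMSO. Repeat the experiment with S1 nuclease, which digests the surviving strand.

1. Label as before, then give 2 mM hydroxyurea with each compound or DMSO, with and without 50 µM mirin to test MRE11 dependence. Include unstalled cultures as a baseline.
2. Start with four hours, stopping earlier if neutral comets show double-strand breaks, because resected breaks also expose nascent DNA.
3. Permeabilise attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100 to admit the enzyme.
4. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6), since S1 needs zinc and acidic conditions.
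5. Give paired dishes of every condition either 20 U/mL S1 or buffer for 30 minutes at 37°C. This pairing reveals the hidden loss.
6. Remove the enzyme by washing with S1 buffer, then 0.1% BSA in PBS. Scrape, pellet, lyse and spread.
7. Measure IdU in dual-labelled fibres against identically digested DMSO controls, so that background cutting is not credited to a compound.
8. Check hits by non-denaturing IdU staining, because S1 also cuts at daughter-strand gaps. After a 20-minute pulse, degradation should raise the signal, and mirin should suppress the rise.

Shortlist the two confirmed compounds with the greatest reproducible, mirin-sensitive shortening after digestion. The fibre evidence for this effect is limited to one cell line and one inhibitor, so replicate your ranking before committing to the screen.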